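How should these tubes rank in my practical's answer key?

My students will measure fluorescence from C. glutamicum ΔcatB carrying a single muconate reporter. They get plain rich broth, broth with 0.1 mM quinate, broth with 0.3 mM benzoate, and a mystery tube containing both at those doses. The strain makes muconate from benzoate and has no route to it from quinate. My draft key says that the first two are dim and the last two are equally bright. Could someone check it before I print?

Tracing arrows on the pathway map is the usual way to answer, but it only identifies which compound supplies the ligand. It misses compounds that change how cells respond to that supply. Your key should read: plain ≈ quinate < benzoate < mixture.

Although quinate gives no signal by itself, 0.1 mM is enough to boost the benzoate response in this background, and no second reporter is needed. The boost depends on QsuB diverting quinate carbon to protocatechuate. In a qsuB deletion strain, your last two tubes should indeed match.

Rehearse the practical with several independent cultures, checking that growth is similar and that your benzoate dose is below the sensor's plateau. Using mean fluorescence per cell, subtract quinate from mixture, then divide by benzoate minus plain. A ratio reliably above 1 shows amplification, whereas your draft predicts exactly 1.

Grade the order only, because no general fold change is established. Accept either regulatory crosstalk or a metabolic benefit as an explanation, and remind students that showing increased muconate would take chemical analysis.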